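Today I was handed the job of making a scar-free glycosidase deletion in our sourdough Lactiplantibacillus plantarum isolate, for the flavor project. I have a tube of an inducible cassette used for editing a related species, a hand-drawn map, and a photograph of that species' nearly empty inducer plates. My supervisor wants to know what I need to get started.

My first instinct is to use it and pick extra colonies, but that won't rescue complete failure. One repressor residue can matter a thousandfold: in Streptococcus gordonii, xylose-inducible fst-sm selects with XylR(A7T) and essentially fails with XylR(A7S), though they perform alike in a relative. That doesn't predict my organism. I need to sequence this cassette, obtain other variants, and insert each at my locus. I'll divide CFU/mL without inducer by CFU/mL with it for several clones, looking for at least 1,000 and normal uninduced growth. Near one, I'll switch variants.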